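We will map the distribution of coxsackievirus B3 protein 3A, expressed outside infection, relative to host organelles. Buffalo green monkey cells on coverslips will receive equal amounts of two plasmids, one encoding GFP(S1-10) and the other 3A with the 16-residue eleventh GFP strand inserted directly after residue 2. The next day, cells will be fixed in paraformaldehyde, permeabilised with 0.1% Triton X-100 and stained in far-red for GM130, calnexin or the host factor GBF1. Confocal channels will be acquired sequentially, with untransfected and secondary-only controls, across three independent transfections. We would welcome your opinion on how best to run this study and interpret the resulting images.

Let's start with what makes the green signal. GFP(S1-10) is cytosolic, and 3A is anchored near its C terminus with its N terminus facing the cytosol, so the fragments can meet. With no infection, we needn't worry about polyprotein cleavage next to the tag.

We might worry that the assembled GFP obstructs host binding, since 3A recruits GBF1 through its N-terminal region. To spoil the map, it would have to prevent that binding or redirect the protein. But an insertion after residue 2 is almost a terminal tag on a flexible end, leaving the binding residues and membrane anchor intact. Serious interference seems unlikely, and our GBF1 stain provides a check. Untagged 3A, detected by antibody, would be a useful comparison.

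We should also remember that 3A inhibits ER-to-Golgi traffic and can disperse the Golgi. Scattered GM130 in green cells would therefore be expected biology, which we can judge against nongreen neighbours.

So we can run this as planned, adding a GFP(S1-10)-only coverslip as a transfection control. We collect unsaturated stacks, favour low to moderate expressers, and measure overlap with each marker per cell, recording Golgi shape alongside. We expect perinuclear and punctate green signal overlapping substantially with GBF1, with partial overlap with calnexin and with GM130 that varies as the Golgi disperses. We read that as 3A on early secretory membranes outside infection, remembering that confocal overlap shows shared location without proving binding.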